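A structural biologist would naturally assume that two halves on a native gel mean a broken complex. Yet a weak complex treated with the cross-linker DSSO can be intact in solution and part only on the gel, possibly because the reagent loosens an interface that it fails to bridge.

Macrophage work has a similar trap. Cells released by lengthy, warm Accutase digestion stain weakly for CD11b, probably because the enzymes clip it from the surface. A harvest without enzymes exposes the loss. What strikes me is that each method creates the deficit that it then reports.

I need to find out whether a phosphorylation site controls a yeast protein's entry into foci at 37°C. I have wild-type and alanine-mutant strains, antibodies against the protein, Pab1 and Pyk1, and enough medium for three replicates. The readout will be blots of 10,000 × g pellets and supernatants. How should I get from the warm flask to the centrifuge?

Whatever I choose will be my equivalent of the gel run or the digestion, with the protein's attachment to the foci at risk. If the mutant enters normally but holds on less well, I could wrongly declare the site necessary for entry. If both versions fall off, I'd learn nothing.

Native lysis can lose proteins from mild-heat foci, probably through lability, and Pab1 in the pellet won't warn me. I'll therefore divide each stressed and unstressed culture, harvesting half directly. The other half gets 1% formaldehyde for an hour in ice water, then 0.1 M glycine, before bead lysis. Unlike the DSSO case, crosslinking is the proposed cure here, though a lightly tested one, so Pyk1 must stay soluble and enrichment must exceed the fixed unstressed level. If the mutant forms visible foci and is enriched only after fixation, I'll read that as probable weak retention, with entry intact.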